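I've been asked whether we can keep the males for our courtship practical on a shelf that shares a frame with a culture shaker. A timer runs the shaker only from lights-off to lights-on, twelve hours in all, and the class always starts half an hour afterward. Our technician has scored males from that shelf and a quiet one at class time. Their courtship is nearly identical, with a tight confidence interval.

Could this null mislead me? It would if I were claiming that sleep loss never affects courtship. Males can court normally after one shaken night yet falter after a later or longer window, so that claim would need more schedules.

But our timer and class time are fixed, and the technician tested exactly the exposure these flies will get. I am not extrapolating to anything else. I'll accept the comparison, approve the shelf, and write down that the approval covers the current hours.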